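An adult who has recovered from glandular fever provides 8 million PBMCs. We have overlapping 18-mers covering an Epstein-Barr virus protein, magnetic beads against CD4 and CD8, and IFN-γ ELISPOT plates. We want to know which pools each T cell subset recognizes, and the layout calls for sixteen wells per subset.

A spot requires a T cell to meet presented peptide. CD8 cells carry HLA class I and probably present to one another, so even on beads they roughly match CD4-depleted PBMCs. CD4 cells may need accessory cells and should remain unbound among them. It follows that one anti-CD8 separation supplies both assays, whereas two depletions fill only half the wells.

Class I favours short peptides, so plate the bead-bound cells with plenty of each 18-mer, 3.3 µg/ml. Give unbound cells 0.33 µg/ml, since the higher dose may cut CD4 spots threefold. That effect is unexplained and thinly supported, so confirm it by titration.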